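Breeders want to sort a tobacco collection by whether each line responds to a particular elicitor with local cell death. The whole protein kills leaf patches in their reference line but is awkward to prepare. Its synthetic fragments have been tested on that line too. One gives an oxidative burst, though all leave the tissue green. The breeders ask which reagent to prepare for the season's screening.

A lesion requires a recognized sequence delivered in an effective form. A green patch can therefore reflect failure of either. The burst shows that one fragment is recognized, so vary its form before discarding it.

Purify that segment fused to His-tagged maltose-binding protein. Infiltrate the reference line well above the whole protein's half-maximal dose, for example at 1 µM, beside equimolar free peptide, carrier alone and full-length fusion. If it repeatedly kills while the carrier does not, screen with the uncleaved fusion. Run this check first, because evidence for such rescue covers one protein family.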